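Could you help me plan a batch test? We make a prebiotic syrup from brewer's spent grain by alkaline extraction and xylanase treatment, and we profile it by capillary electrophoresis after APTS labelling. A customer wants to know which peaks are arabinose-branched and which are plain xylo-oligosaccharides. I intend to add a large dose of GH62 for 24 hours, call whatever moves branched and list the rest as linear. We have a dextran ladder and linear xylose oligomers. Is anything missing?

Yes, you need a parallel GH51 digest. GH62 can leave a lone arabinose attached when the xylose beside it has its own arabinose or glucuronic acid, even at the dose and duration you propose. GH51 can take those residues off. As written, your test could list some of your most densely branched components as linear. I would do this.

First, qualify the enzymes on authentic compounds with separated and side-by-side arabinoses. Experience elsewhere is mixed, and the supporting evidence covers too few enzymes to guarantee how yours will behave.

Second, tabulate the components you expect, with each branch's linkage, cap and immediate neighbours. Mark uncapped, isolated arabinoses as GH62-sensitive. Mark crowded ones as resistant unless your qualification shows otherwise.

Third, divide each batch into untreated, GH62 and GH51 portions. Run an isolated-arabinose compound with both enzymes every time to catch a dead stock.

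Fourth, overlay the three traces. Provisionally assign peaks that move with both enzymes to isolated arabinose, and those that move only with GH51 to clustered substitution. That second group is what your plan would miss. Don't count sugars from the dextran ladder, since a branched molecule can run close to a linear one with fewer residues.

Fifth, examine peaks that never move. They may lack arabinose, though they could still carry glucuronic acid, or their arabinose may be capped. A GH3 xylosidase with proven activity on xylose caps can help, although nearby branches might impede it. It can also degrade linear chains, so disappearance alone does not prove a cap.

Finally, check fully debranched products against your linear oligomers, and have the main assignments confirmed by tandem mass spectrometry or NMR. This matters for barley, which also contains doubly substituted xyloses that these rules do not cover. Present the enzyme test to your customer as qualitative.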